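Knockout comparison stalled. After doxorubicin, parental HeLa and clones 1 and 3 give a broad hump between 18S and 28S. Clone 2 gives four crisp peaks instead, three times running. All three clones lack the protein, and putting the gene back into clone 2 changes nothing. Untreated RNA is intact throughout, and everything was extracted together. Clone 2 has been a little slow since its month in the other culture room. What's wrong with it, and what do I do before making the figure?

I suspect clone 2 picked up mycoplasma in the other room, which fits the slow growth. The broad hump is the usual response to doxorubicin in clean cells, and infection can replace it with a few crisp peaks, even when untreated RNA looks fine. Repeats from one stock would all share the infection. With two knockouts matching the parent and no rescue, the pattern is very unlikely to reflect your gene.

Peak shape alone doesn't prove infection, so quarantine clone 2 and work through these in order:

- Test all four lines and the rescued cells for mycoplasma by PCR, using medium from dense cultures grown for about three days without antibiotics. Discard positives along with their media bottles. Treat only if the clone is irreplaceable, then retest a few weeks after stopping and repeat the doxorubicin. A switch to the hump implicates infection.
- Meanwhile, thaw clone 2 from before the move, test it, and treat it alongside the current culture and parent. If the early vial gives the hump, the change was acquired and you can simply use that stock. If the current culture is mycoplasma negative, get an STR profile, since a mix-up with another line or drift comes next.
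- If clean, early cells also give four peaks, you probably have a clonal quirk or an off-target edit. A short dose and time course will show whether clone 2 just reaches the hump later. Otherwise, add another clone or a knockout pool made with a different guide.

Overlay your existing traces and size the peaks too. Two extra peaks near 1.5 and 2.9 kb could be bacterial 16S and 23S becoming visible as host RNA is lost. Other sizes suggest fragments of human rRNA, which could still result from infection. Pursue specific cleavage, for example in apoptosis or by RNase L, only if the peaks persist in clean cells.

For the figure, use the parent with clones 1 and 3 once they test clean, and quantify fragment-to-intact ratios across three independent experiments. So far, they suggest that the protein isn't needed for the hump. If clone 2 was contaminated, replace its data with results from clean stock. If it is clean, authentic and still different, show it with the failed rescue as a clone-specific result.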